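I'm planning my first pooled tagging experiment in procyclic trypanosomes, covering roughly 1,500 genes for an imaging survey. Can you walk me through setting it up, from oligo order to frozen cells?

I would tag in 96-well plates and pool afterwards, because an image of a mixed population won't tell you which gene is tagged in each cell. Transfecting as one pool only pays if you already have in situ genotyping or image-based sorting. Assuming this is T. brucei, check TrypTag first, since it covers most genes and shows which terminus worked.

Use long-primer PCR from a pPOT template carrying mNeonGreen and blasticidin resistance. Order plated primer pairs with 80 bases of homology plus 20 that anneal to the template. Tag the C terminus by default, or the N terminus for proteins with C-terminal targeting signals. You will need about 16 plates, and primers will be the main cost, so pilot 24 genes with known localizations before ordering the rest.

Run one 50 µl PCR per gene and check a row from each plate on a gel. Grow cells in SDM-79 with 10% serum and hemin at 27 to 28 °C, keeping them in log phase. Electroporate about 10 million per gene, ideally on a 96-well electroporator using the published TrypTag settings. For cuvettes, Amaxa program X-001 with Tb-BSF buffer works. If yields are poor, a Cas9/T7 line improves them and needs only 30-base arms, plus a guide oligo per gene.

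Recover for six to eight hours, then select in 24-well plates with about 20 µg/ml blasticidin, including a no-DNA control. Expect resistant populations in one to two weeks. Two plates of transfections a week is a sensible starting pace, with failures collected into a final repeat round.

Freeze each line as it comes through, in medium with 10% glycerol, cooling slowly to minus 80 °C before moving to liquid nitrogen. Keep duplicates and test a thaw. For pools, mix equal cell numbers in groups of about 96 and freeze immediately, before fast growers take over. Image live where possible, alongside untagged cells so you can recognize autofluorescence.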